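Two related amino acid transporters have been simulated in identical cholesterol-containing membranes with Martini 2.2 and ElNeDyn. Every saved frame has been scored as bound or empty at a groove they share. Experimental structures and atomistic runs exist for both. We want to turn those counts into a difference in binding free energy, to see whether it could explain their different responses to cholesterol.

An occupancy is an average over every shape the groove adopts, including shapes the model produces in error. ElNeDyn links only backbone beads, so a side chain belonging against the core may spend much of a run in the lipid. Neither backbone RMSD nor replica agreement excludes this.

Let f be the fraction of frames with the native orientation. Counting bound frames in each class gives

p = f·p_native + (1 − f)·p_flipped.

If the flip is artificial, the error is therefore

p − p_native = (1 − f)(p_flipped − p_native).

Obstruction makes it negative, and new contacts can make it positive. Longer sampling does not remove it. At equal cholesterol concentration,

ΔΔG(B − A) = −RT ln{[p_B/(1 − p_B)]/[p_A/(1 − p_A)]},

so an error in either protein enters the answer and need not cancel.

To find f, list the bulky residues in and beside the groove, consulting homologous structures too. Define x as the distance from each outermost bead to a core backbone bead, with reference x₀ from the mapped atomistic structure. Track x over at least a few microseconds and identify lasting exposure to lipid. Count this as artificial only where experimental structures and atomistic runs consistently face inward. Rerun if such a flip changes occupancy or leaves p_native undetermined.

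The rerun must bring f close to one. A potential V = ½k(x − x₀)² gives an approximately Gaussian distribution with variance RT/k. Matching the atomistic variance σ² yields k ≈ RT/σ², about 1000 kJ/mol/nm² for σ = 0.05 nm at 310 K. Other forces also act, so refine k against orientation, never occupancy. Since x is internal, tilt and diffusion remain free.

Restrain only the artificial flips, handling equivalent residues consistently in both proteins. Start correctly oriented and keep V through equilibration and production, because f can fall once it is removed.

This implementation is not benchmarked. Confirm that x matches the reference and distant sites barely respond, then report p and ΔΔG with and without restraints.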